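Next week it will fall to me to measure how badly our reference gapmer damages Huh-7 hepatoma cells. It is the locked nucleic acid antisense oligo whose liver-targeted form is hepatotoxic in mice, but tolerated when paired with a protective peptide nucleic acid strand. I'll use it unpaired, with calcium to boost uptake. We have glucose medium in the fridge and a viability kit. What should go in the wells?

I need different medium. In calcium-dosed Huh-7 cells, this gapmer kills markedly fewer cells in glucose than in galactose, so our usual bottle would understate the damage. I'll use glucose-free medium with 10 mM galactose, 10% fetal bovine serum and 9 mM CaCl₂, and dose at 0.125–2 µM. Cell loss takes about three days even at the top dose. I'll therefore read viability at 72 hours, subtract cell-free blanks and divide by untreated cells in that same galactose medium.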